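Parasite growth assays are meant to tell vaccine developers whose antibodies work best. Yet potency can differ between rabbit cohorts receiving the same vaccine, for reasons unknown, so a carefully repeated measurement may describe the cohort as much as the product.

Geneticists seeking faint traces of interbreeding face something comparable. Several small selections of species can give one answer and the full collection another, with the cause still unsettled. In both fields, consistency within a narrow sample is mistaken for generality.

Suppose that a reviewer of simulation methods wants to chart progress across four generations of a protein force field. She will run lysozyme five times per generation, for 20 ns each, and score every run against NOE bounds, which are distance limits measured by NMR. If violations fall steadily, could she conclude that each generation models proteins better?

Lysozyme is her lone cohort, or her small selection of species. Her error bars omit differences between proteins, which can exceed those between force fields, so a quirk of one molecule could pass for steady progress.

Even for lysozyme, she should merge each generation's runs before calculating violations, because NMR sees an average over conformations. She should also check whether the largest violations trace to one wrongly assigned residue. A history of general improvement requires dozens of proteins and further measures, such as hydrogen bonding and compactness, that could reveal offsetting losses. She should analyse each with a mixed-effects model, treating generation as fixed and protein as random, and report where they disagree.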